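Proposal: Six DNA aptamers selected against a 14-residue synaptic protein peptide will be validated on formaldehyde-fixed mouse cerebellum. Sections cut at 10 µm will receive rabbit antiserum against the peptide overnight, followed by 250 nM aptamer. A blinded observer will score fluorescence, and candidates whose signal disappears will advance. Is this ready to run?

Review: Your pass criterion assumes that a mixture of binders covers everything it was raised against. Yet animals respond unevenly to an antigen, perhaps because stretches resembling their own proteins provoke little response. Selection in a tube has no such restriction, and can settle on exactly the stretch the animal ignored. If the rabbit and one of your aptamers chose different ends of the peptide, that aptamer would keep staining and be discarded for binding the correct protein.

Fourteen residues can hold two epitopes, so failure to block does not establish off-target binding, and extra antiserum cannot fill the gap. Please add a branch for unblocked candidates before starting.

Immobilise the antibodies on protein A beads, incubate with or without 3 µM peptide, and wash three times. Add 1 µM aptamer, wash again, and measure eluted copies by real-time PCR. Enrichment with peptide, while a blocked candidate stays near background, supports separate sites. Then stain with aptamer pre-incubated with 12.5 µM recombinant target, leaving the protein present. Advance enriched candidates whose staining falls, provided an unrelated aptamer's does not and a pull-down blot confirms the endogenous protein.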